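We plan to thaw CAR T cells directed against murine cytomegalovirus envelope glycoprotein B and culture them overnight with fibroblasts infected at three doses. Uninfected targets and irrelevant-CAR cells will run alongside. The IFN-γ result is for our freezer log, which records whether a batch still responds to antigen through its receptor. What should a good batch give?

Your wells hold two stimuli feeding one readout, which misleads whenever the sum is attributed to just one. Free virions can activate this kind of CAR, so such a coculture can exaggerate recognition of infected cells. Your log, however, asks only whether the receptor still responds to antigen. Glycoprotein B on a particle answers that as well as glycoprotein B on a fibroblast, so no division of the signal between them could change your entry.

Expect IFN-γ well above both controls, generally increasing with dose. Run the assay as planned, without extra wells, and record that pattern as a retained CAR-dependent response to antigen.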